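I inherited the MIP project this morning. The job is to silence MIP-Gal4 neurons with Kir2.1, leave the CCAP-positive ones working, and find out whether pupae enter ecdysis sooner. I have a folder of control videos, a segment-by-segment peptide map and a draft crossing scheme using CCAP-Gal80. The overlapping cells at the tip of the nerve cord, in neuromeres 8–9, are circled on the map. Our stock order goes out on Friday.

The cells that launch ecdysis sit in abdominal neuromeres 1–4, and they also make bursicon. They are my priority. CCAP-Gal80 doesn't fully block MIP-Gal4 there, so leftover Kir2.1 could hide some of the acceleration I'm seeking. I'll order Pburs-Gal80, with Burs-Gal80 as backup, since both suppress it there. The circled cells will probably stay silenced. The evidence is qualitative and larval, so I'll combine each line with MIP-Gal4 and UAS-mCD8-GFP and stain at ecdysis. Before filming, I want those anterior CCAP cells free of GFP and my targets still labeled.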